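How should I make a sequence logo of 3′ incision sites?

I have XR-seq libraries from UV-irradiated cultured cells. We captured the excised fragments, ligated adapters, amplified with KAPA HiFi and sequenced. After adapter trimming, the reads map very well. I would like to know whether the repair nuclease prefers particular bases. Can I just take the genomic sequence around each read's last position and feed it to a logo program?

Best answer: Check what follows your reads first. KAPA HiFi can amplify fragments that never received a 3′ adapter, because the primer can anneal to insert bases resembling the adapter's start. Your trimmer then removes those bases. The read maps perfectly but stops too near the lesion, and your logo displays the adapter's start as a downstream preference.

Fetch the three reference bases beyond each 3′ end, respecting strand. Separately for each read length, find the fraction matching your adapter's first three bases. Divide by chance, which is the product of those bases' background frequencies.

If the ratios stay near one, skip filtering. If they are elevated, especially in short reads, discard matching reads at every length. A size cutoff is insufficient because truncated and genuine lengths overlap. Don't extend the reads either, since their true ends are unknown.

Exclude matching background sites too. The filter costs about 1–2% of genuine cuts, which would otherwise look like avoidance. Then draw your logo, and distrust anything still resembling the adapter.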